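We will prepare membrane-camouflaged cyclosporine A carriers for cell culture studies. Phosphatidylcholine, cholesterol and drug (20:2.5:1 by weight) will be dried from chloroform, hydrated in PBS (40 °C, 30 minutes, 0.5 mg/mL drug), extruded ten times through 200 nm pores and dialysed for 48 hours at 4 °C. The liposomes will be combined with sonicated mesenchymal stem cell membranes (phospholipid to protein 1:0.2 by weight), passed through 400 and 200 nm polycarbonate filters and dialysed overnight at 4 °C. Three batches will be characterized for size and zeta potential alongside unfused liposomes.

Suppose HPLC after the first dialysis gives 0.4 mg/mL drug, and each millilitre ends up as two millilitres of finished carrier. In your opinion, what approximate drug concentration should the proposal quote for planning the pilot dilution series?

Cyclosporine A is very lipophilic and poorly soluble in water, so at twenty parts phospholipid to one part drug it resides mainly in the bilayer. Dialysis removes the small dissolved fraction, while adding cell membranes increases the volume and supplies more lipid to hold the drug.

The HPLC measurement precedes the final extrusion and dialysis, so further loss is worth estimating. The first extrusion and a full 48 hours of dialysis left 0.4 of the original 0.5 mg/mL, or about 80%. A second extrusion and a much shorter dialysis under similar conditions are unlikely to cost much more. Even another 20% loss would give 0.16 instead of 0.20 mg/mL, a difference well within one step of a twofold dilution series.

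The proposal should quote approximately 0.2 mg/mL cyclosporine A, or roughly 170 µM, as the nominal concentration of the finished carrier. That is adequate for planning the pilot, in which a 1 in 100 dilution would give about 2 µg/mL.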